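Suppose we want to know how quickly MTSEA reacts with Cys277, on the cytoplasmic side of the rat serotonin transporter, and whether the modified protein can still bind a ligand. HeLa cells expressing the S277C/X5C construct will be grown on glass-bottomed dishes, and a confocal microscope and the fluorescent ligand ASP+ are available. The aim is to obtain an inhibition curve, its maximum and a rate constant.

Most people would first add MTSEA to intact cells, since it is considered membrane permeant, or use a little detergent to be gentle. Both approaches mislead. In practice, MTSEA does not detectably modify this cysteine in intact cells within 15 minutes. With 10–15 μg/mL digitonin, expect even 5 mM reagent to remove only about half of binding. The remainder looks like modified transporter that still works, but it comes from transporter left unmodified in poorly permeabilized cells. Full modification abolishes binding.

The choice that matters most is therefore the digitonin dose, which should be 25 μg/mL. This nearly abolishes uptake, so the assay must measure binding. More than half of the ASP+ signal should survive the detergent.

1. Prepare dishes of S277C/X5C and of the X5C parent, which lacks Cys277. Treat the two identically.
2. Apply MTSEA at concentrations from 1 μM to 5 mM, with 25 μg/mL digitonin, for five minutes at 22 °C. Include dishes given digitonin without MTSEA, and wash them all.
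3. Add 10 μM ASP+ for five minutes, then wash rapidly three times.
4. Image fluorescence at the membrane, excluding intracellular signal.
5. Subtract the background seen with 10 μM fluoxetine, and normalize to MTSEA-free cells given the same digitonin dose.
6. Find the IC50 and calculate k = ln(2)/(t × IC50), with t equal to 300 seconds and IC50 in molar units.

Expect some inhibition of the parent too, at a rate a few hundred times slower. Compare rates only at one digitonin dose, because the dose affects how well MTSEA reaches the cysteine.

If inhibition remains partial, repeat the curves at the current dose and two higher ones, and take the lowest that gives maximal inhibition while preserving specific binding. Accept a true partial effect only when inhibition levels off with both detergent and reagent. For this construct and cell line, begin at 25 μg/mL and expect complete inhibition.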